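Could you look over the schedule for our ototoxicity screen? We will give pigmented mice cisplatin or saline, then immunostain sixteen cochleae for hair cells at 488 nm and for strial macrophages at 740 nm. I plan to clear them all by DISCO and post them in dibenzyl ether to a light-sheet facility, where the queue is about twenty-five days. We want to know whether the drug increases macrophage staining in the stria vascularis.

Your strial marker sits at 740 nm, and your samples face twenty-five days in dibenzyl ether. Past one to two weeks, nearly all DISCO-cleared, stained cochleae from pigmented mice develop nonspecific far-red and near-infrared strial fluorescence, probably through extended solvent exposure. It can overwhelm real macrophage staining in both groups. Ethyl cinnamate can keep signal and background steady for several weeks, with a little less transparency. Skip DISCO, dehydrate through graded ethanol, clear at least overnight in ethyl cinnamate, and send the cochleae in that.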